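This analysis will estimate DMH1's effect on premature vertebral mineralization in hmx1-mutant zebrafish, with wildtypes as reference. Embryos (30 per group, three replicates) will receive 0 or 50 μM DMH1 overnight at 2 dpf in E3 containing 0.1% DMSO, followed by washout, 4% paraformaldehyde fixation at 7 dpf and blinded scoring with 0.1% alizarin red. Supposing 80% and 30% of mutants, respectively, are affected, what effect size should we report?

The effect will be read from treated versus untreated mutants, with wildtypes showing how much mineralization is normal at 7 dpf. DMSO can disturb development, but generally at around 1% or more, roughly ten times the level used here. Both groups also receive the same 0.1% for the same period, so the solvent cannot account for a gap between them.

With 90 mutants per condition, the supposed rates correspond to 72 affected controls and 27 affected treated larvae. The absolute difference is 80 − 30 = 50 percentage points, and the risk ratio is 30/80 = 0.375. Treating larvae as independent gives a rough 95% confidence interval of 37 to 63 points for the difference. The final interval will come from a binomial model that includes replicate, with each replicate's proportions shown beside the wildtype values.

We will report that 50 μM DMH1 lowered the frequency of premature vertebral mineralization in hmx1 mutants by 50 percentage points compared with vehicle, from 80% to 30%, a relative reduction of 62.5%.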